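How much does a promising start guarantee? Fly larvae with broadly weakened production of their moulting hormone can manage one moult on extra cholesterol, probably using leftover enzyme activity. Most then stall, so that first moult exaggerates their recovery.

In the freshwater polyp Hydra, gadolinium multiplies the cups with which cells swallow fluid, yet dye-filled vesicles don't detectably increase. The cups may stall, or the dye may go unseen. In both animals, an early count promises more than the later one delivers.

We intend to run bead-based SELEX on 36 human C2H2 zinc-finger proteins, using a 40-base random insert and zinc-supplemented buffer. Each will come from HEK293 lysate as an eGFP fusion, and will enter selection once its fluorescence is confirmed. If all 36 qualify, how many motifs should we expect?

The entry test sits several steps before the goal, and a forecast from such a test overlooks every later failure. Fluorescence is our first moult or cup, so 36 would be far too hopeful.

The analogy can't supply the number. Experience suggests about six, native host notwithstanding, whereas wheat germ extract should give about twenty. The gap is approximate and unexplained.

1. Make the proteins in wheat germ, from an SP6 vector with N-terminal eGFP.
2. Budget 5 µL of reaction per selection per cycle.
3. Use fluorescence only to catch failed expression, and count reproducible motifs as successes.
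4. Keep lysate for proteins that fail, or seem to need mammalian partners.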